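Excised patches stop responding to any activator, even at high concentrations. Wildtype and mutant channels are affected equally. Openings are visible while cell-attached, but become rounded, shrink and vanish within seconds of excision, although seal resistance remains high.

The patch is most likely resealing into a vesicle at the pipette tip. The extra membrane keeps activators from reaching the channels and adds resistance and capacitance in series, so openings become rounded and small while the seal stays tight.

To reopen it, try these in order:

- Lift the tip into the air for about a second, then return it to the bath. The return of square openings and activator responses confirms the diagnosis.
- If air exposure destroys too many patches, briefly touch the tip to a bubble, a drop of mineral oil or a bead of cured Sylgard in the chamber.

To prevent it on the next patches:

- Excise into calcium-free solution with 1 to 5 mM EGTA, because calcium promotes resealing. If you need calcium to form seals, switch solutions just before pulling away.
- Withdraw briskly, and try slightly wider pipettes.
- If vesicles persist, replace much of the bath chloride with gluconate and use an agar bridge. Gluconate binds calcium, so recheck free calcium if that matters.

Apply a saturating activator immediately after excision and again at the end, discarding records with rounded openings. If openings become square and full-sized but still grow rarer, you also have rundown, which MgATP or PIP2 may help, depending on the channel. Cell-attached recording remains a fallback for membrane-permeant activators.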